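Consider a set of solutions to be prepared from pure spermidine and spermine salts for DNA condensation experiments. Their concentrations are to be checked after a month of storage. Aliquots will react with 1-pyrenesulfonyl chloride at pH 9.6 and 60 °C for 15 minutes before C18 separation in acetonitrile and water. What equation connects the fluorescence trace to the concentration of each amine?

A fluorescence peak arises when a labelled product leaves the column and passes through the detector. Within the linear range, its area is proportional to the amount injected. With a fixed labelling yield, dilution and injection volume, that amount is in turn proportional to the original amine concentration, c. Collecting the constants into a slope k and allowing for background b gives A = kc + b.

The remaining question is how many peaks belong to each amine. Histamine, labelled and separated this way, gives three with the same doubly labelled mass, so its A would initially be taken as their sum. These solutions are made only from spermidine and spermine, however, and each of those gives one peak. A is simply that peak's area.

Run each amine alone beside a reagent blank to find its retention time. Then fit k and b separately for each, using fresh standards labelled alongside the stored solutions. Integrate one peak per amine and report c = (A − b)/k, corrected for any extra dilution.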